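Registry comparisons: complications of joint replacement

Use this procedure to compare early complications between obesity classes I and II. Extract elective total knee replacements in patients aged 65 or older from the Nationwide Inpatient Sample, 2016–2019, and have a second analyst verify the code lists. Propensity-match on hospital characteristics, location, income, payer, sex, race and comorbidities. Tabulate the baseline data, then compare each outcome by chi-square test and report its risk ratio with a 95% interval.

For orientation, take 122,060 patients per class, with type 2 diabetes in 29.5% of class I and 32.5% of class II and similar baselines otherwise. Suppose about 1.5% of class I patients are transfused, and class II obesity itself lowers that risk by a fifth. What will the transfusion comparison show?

Expect about 1,830 transfusions in class I (1.5%) and 1,465 in class II (1.2%). Could the leftover diabetes imbalance distort this comparison? The classes differ by only three percentage points, so even if diabetes raised transfusion risk by half, it would inflate the risk ratio by roughly 1%, from 0.80 to 0.81. That shift is well inside the sampling error and runs against the obesity effect, so it could neither create nor conceal a reduction of a fifth. Transfusion will be significantly less frequent in class II, with a risk ratio of about 0.80, a 95% interval of roughly 0.75–0.86, and a chi-square p value below 0.001.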